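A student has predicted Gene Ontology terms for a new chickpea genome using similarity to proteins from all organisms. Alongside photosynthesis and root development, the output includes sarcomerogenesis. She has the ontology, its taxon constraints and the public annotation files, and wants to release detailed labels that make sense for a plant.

**1. Should she delete every non-plant term and all terms below it?**

No. Some curated plant terms descend from or regulate forbidden ones. Regulation of vasculature development is used for plants, although the process it regulates has been restricted to vertebrates.

**2. How should she decide which terms to allow?**

She should pool experimentally supported terms from all green plants, add plant-only terms, and include their ancestors, noting each ancestor's source. She should then examine constraint conflicts individually, keep real plant biology, reject apparent predictions carrying manual evidence codes, and recompute the ancestors. Finally, she should justify lost experimental annotations, trace remaining animal terms, and look among the exclusions for valid, unannotated functions.

**3. What becomes of sarcomerogenesis?**

She should follow every upward path to its most specific allowed term, which gives actomyosin structure organization among others. This saves information that discarding the prediction would lose. The original stays on record, and the replacements are hypotheses. Any gain in accuracy is unproven and needs testing on held-out experimental annotations.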